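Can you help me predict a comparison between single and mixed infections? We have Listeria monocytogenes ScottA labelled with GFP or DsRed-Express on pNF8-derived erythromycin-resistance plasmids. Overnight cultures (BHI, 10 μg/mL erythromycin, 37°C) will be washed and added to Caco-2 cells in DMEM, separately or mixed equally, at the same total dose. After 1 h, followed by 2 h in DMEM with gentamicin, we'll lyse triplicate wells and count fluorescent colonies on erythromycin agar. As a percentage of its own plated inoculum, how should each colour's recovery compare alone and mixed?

Each colour should give about the same percentage recovery alone and mixed, within well-to-well variation. In the mixture, each will yield roughly half as many colonies, but from half as large an inoculum.

Both are ScottA, with the same invasion machinery, and the total dose is unchanged, so each bacterium faces the same competition for entry. Usually only a small fraction gets inside, and three hours allows too little intracellular growth for competition there to matter.

Could plasmid loss without erythromycin skew the counts? Loss occurs at cell division, and these bacteria come straight from selection and will divide only a few times at most. Even an assumed loss of 1% per generation would cost only a few percent of the colonies, well below ordinary scatter in this assay. Any loss peculiar to one plasmid would also be the same alone and mixed, so it cancels in your comparison.

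If green and red differ somewhat from each other in the single infections, expect that same difference in the mixed wells.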